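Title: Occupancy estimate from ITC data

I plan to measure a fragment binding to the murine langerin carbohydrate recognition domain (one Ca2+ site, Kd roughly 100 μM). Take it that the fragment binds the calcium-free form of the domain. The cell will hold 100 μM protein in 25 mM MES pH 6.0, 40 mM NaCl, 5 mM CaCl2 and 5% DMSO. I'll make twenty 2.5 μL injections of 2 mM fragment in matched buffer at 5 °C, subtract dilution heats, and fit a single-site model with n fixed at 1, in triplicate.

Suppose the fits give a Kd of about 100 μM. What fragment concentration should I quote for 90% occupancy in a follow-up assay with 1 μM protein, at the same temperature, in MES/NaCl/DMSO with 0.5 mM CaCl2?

The obvious calculation is that 90% occupancy needs nine times the Kd, or about 900 μM fragment. That assumes the measured Kd carries over to the new buffer.

However, the fragment binds the calcium-free domain, so calcium competes with it. A single-site model can fit well, but it returns an apparent constant:

Kd(apparent) = Kd(intrinsic) × (1 + [Ca2+]/Kd(Ca)).

At 5 mM calcium, the factor is about 51, making the intrinsic Kd roughly 2 μM. At 0.5 mM calcium, the factor is 6, giving an apparent Kd of about 12 μM. You then need about 106 μM free fragment, plus 0.9 μM bound to protein. Using 900 μM would give nearly 99% occupancy.

This assumes that binding is mutually exclusive and that the calcium Kd applies at pH 6.0 and 5 °C, which an ITC run in the follow-up buffer would help confirm.

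The calcium correction is about eightfold, so the obvious figure does not hold. Quote roughly 110 μM fragment for 90% occupancy at 0.5 mM CaCl2.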